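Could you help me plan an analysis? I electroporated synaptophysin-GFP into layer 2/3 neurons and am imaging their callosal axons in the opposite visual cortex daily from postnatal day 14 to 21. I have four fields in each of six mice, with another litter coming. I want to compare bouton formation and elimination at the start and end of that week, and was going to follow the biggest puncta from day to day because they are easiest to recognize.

At these ages, even big puncta move, split and merge within minutes. Following them across days would count relocation as loss plus gain, probably inflating turnover most in your youngest sessions. Instead, count puncta in the same volume with fixed settings, calculate D = count/volume, and report 100 × (D₂ − D₁)/D₁ per field as net change. This cannot separate formation from elimination. In the next litter, collect stacks every 30 seconds for up to 30 minutes at each age, and track movement, splitting and merging only in those movies.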